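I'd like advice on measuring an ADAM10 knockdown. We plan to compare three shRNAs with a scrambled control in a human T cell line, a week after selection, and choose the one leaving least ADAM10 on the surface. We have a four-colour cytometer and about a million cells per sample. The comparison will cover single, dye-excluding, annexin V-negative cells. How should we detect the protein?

The ordinary choice is one antibody, such as clone 11G2. Reading quantity from a single site can mislead when that site is easier to reach in one group, because concealment then mimics depletion. Indeed, 11G2 alone cannot compare live with apoptotic T cells. The latter lose nearly all staining despite increased ADAM10-dependent shedding, probably because phosphatidylserine on their outer face tips the epitope toward the membrane.

That requires exposed phosphatidylserine, and your annexin V gate excludes such cells from every sample. Your groups can therefore be compared in the normal way.

Titrate directly conjugated 11G2, and stain cold, unfixed cells, keeping calcium in the buffer for annexin V. Acquire all samples with the same settings, subtract background, and express each median as a percentage of the scrambled control. Choose the shRNA with the lowest value.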